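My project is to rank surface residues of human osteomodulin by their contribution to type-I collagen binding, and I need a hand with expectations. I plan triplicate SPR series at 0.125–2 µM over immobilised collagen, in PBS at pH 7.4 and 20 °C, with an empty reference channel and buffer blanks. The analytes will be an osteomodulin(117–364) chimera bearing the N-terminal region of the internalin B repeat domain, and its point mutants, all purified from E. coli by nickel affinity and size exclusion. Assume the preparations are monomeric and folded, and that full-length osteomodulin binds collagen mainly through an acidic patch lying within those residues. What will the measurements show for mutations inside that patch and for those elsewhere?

Each mutant is compared with the unmutated chimera, so the internalin B segment, the truncation and the absence of glycosylation are shared. The question is whether their effects really cancel. If the internalin segment bound collagen, it would add a signal that the empty channel could not subtract, compressing the differences between mutants. To obscure the ranking, however, that binding would have to rival the acidic patch. This segment serves as a cap for the leucine-rich repeats and has no established collagen-binding role, so that is unlikely. With the protein folded and the patch retained, major distortion of the site is also unlikely, except perhaps near the junction. Absolute affinity may differ from that of full-length osteomodulin without changing the order of the mutants.

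Net charge does not cancel perfectly, since a substitution anywhere can alter long-range attraction to collagen or repulsion from the chip. At PBS ionic strength, these forces are screened over less than a nanometre, so distant changes should matter much less than lost contacts.

The concentration range may also fall short of saturation if binding is weak. In that case, response is approximately proportional to concentration divided by the dissociation constant. Because the variants have virtually identical masses and see the same surface, the unknown binding capacity does cancel, and relative slopes still rank them even when individual dissociation constants cannot be fitted.

The unmutated chimera should therefore give concentration-dependent binding, and mutations of important acidic residues inside the patch should lower it, often severalfold, with charge reversals generally stronger than neutral substitutions. Peripheral patch residues will have smaller effects, and most mutations elsewhere will resemble the parent. The series should locate the patch and give a useful ranking, although the weakest binders may tie near the detection limit.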